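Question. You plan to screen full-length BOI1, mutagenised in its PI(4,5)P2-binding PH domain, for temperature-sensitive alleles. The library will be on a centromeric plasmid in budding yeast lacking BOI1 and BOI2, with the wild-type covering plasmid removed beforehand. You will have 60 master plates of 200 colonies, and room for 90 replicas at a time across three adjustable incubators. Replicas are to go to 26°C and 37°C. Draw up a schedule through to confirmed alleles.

Model answer. Masking by the paralog Boi2 is no concern, because its gene is deleted.

The plate count, however, rests on letting one extreme stand for every milder condition. That works only if the challenge grows steadily harder. When a treatment both damages a component and provokes changes that support it, the worst outcome may lie partway along the range.

Heat can impair mutant Boi1, but it also raises the level of PI(4,5)P2. This may be why some alleles with changes near the lipid pocket fail at 35°C and grow fairly well at 37°C. A schedule built on 120 replicas would pass those alleles as normal and understate the library's yield. Extra temperatures at confirmation would come too late, as the colonies would never have been picked.

The schedule should therefore allow for 180 replicas, at 26, 35 and 37°C, in two batches of 90. On day 0, verify the incubator temperatures and replicate the first 30 masters. On day 2, score these and replicate the rest, to be scored on day 4. Pick every colony that grows at 26°C and fails at either warm temperature. If supplies allow only one warm plate, make it 35°C.

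Once the picks have grown up, around day 7, spot them beside wild type at 26, 35 and 37°C, one temperature per incubator, leaving a 30°C comparison until an incubator is free. Score on day 9, reserve days 10 to 12 for repeating reversals, and assign each allele the restrictive temperature at which its growth is poorest.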